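A weak promoter signal might suggest that chemically fixed nuclei are poor material for mapping accessible DNA. Yet part of the weakness comes from using the reaction temperature chosen for unfixed nuclei. More heat helps fixed nuclei and harms unfixed ones, possibly because fixation is protective.

Similarly, some mutant flies seem unable to strengthen nerve signals when their muscle receptors are partly blocked. They fail in the customary low-calcium bath but succeed at natural calcium levels, for unknown reasons, while normal flies manage both. Each default makes a conditional weakness look intrinsic.

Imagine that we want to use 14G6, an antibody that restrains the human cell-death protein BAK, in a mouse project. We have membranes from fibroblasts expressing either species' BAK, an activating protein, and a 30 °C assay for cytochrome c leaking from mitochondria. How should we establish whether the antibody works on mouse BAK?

We are bringing a new subject into a test built around an old one, where any mismatch will be scored as inability. Mouse BAK resembles the fixed nuclei and mutant flies. The setting we might inherit is binding on ice, and human BAK, like the normal fly, would pass and lend credibility to a false negative.

As it happens, 14G6 attaches about ten times more slowly to mouse BAK, perhaps because a neighbouring loop must shift, and needs warmth to bind efficiently. Warming after the activator goes in is too late, because leakage is irreversible.

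Give both species 0.1 mg/mL antibody for 30 minutes at 30 °C, alongside a set on ice, and only then activate. Check that equally warmed samples without activator stay intact, with or without antibody. If inhibition is partial, lengthen the warm step until binding levels off, then raise the concentration.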